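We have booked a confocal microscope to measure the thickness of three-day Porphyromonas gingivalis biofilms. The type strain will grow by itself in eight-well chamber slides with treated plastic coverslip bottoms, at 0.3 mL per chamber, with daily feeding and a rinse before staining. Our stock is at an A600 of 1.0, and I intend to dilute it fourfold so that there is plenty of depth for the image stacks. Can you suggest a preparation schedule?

Dilute it a hundredfold, to an A600 of 0.01. Your microscope will see only what survives the rinse, and a start of 0.25 can leave this strain with less attached biofilm, or none. The lighter inoculum can establish even though you remove medium every day.

Pre-reduce brain heart infusion with hemin and menadione for at least two days. Wash a 48-hour anaerobic culture once in PBS and resuspend it in that medium at 1.0. Mix 30 µL with 2.97 mL of medium and fill the chambers. Keep them anaerobic for 72 hours, exchanging about 225 µL daily, and finish with one gentle PBS rinse.

The density effect is a single laboratory's observation with no known cutoff, so check it in your slides before the booking. Try 0.003, 0.01, 0.03, 0.1 and 0.3 from three separate cultures, and pick by crystal violet retained above a medium-only chamber. Species-specific qPCR offers a second check, though dead cells and extracellular DNA contribute. If cloudy chambers have bare floors, go lower first. If they stay clear, check viability and oxygen exclusion.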